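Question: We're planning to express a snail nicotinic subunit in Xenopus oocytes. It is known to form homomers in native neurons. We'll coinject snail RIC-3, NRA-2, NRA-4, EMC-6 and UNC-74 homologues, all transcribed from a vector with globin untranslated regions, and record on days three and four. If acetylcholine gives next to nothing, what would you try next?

Best answer: Many people would go hunting for a missing partner subunit, but yours is known to assemble without one.

Look first at how much you're bundling into one attempt. A trial of everything at once tells you about the individual ingredients only if the unneeded ones are harmless. Where they share a pathway and a limited supply of resources, that is a large assumption.

You would be flooding a frog cell with fragments of a snail's receptor-handling machinery. For a silent nematode homomer, this kind of pooling can wipe out the rescue that individual helpers provide. The incomplete set probably derails assembly, although the transcripts may just be competing for ribosomes. That rests on little evidence, and it may not extend to snails. But if it does, you would be cloning ever more factors while hiding one that already works.

Treat all your candidates as still untested, and take the mixture apart. Make receptor plus RIC-3 the baseline, and add only one other protein per group, even for NRA-2 and NRA-4, which are thought to work together. A reasonable start is 12.5 ng of each cRNA in 50 nL, with 12 to 15 oocytes per group and a proven receptor as a control. Compare them on the same day. If the pool was masking a helper, that helper's group should give more current, though perhaps only tens of nanoamperes. Move to pairs if none does. Otherwise, confirm the best with another frog's oocytes and build up one protein at a time, matching total RNA with an unrelated cRNA and accepting a combination only if it improves on your best single addition.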